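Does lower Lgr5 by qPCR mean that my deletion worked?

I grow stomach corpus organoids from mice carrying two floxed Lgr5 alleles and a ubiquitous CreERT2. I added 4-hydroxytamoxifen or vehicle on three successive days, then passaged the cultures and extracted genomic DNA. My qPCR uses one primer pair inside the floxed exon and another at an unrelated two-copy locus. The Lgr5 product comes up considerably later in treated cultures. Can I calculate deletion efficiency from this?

You can use the standard calculation.

Lgr5 qPCR becomes doubtful when its mRNA stands in for cell number in injured tissue. In the Lgr5-DTR corpus, repeated diphtheria toxin doses can remove nearly all chief cells without lowering the message, seemingly because the cells left behind express more. Counting cells positive for gastric intrinsic factor is the appropriate test there. Reports are few and inconsistent, so compare RNA with staining if you ever use that model.

Your template is genomic DNA. However strongly an unrecombined cell transcribes Lgr5, it gains no extra copies of the exon, so induction cannot conceal your deletion.

Check that both primer pairs have efficiencies close to 100%. Subtract the reference Ct from the exon Ct in each sample, then subtract the vehicle average of that difference to get ΔΔCt. The deleted fraction is 1 − 2^(−ΔΔCt), so a normalized delay of three cycles would mean about 88% deletion. Include a no-template control and independent cultures. Report the result as a percentage of alleles, since some cells may have lost only one.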